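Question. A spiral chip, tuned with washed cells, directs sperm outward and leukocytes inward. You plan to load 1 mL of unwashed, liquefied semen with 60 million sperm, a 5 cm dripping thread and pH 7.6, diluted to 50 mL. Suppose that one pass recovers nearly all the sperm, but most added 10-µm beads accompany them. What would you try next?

Model answer. Settings obtained in a simple liquid are being applied to a diluted secretion. Dilution lowers average viscosity, but may leave fragments intact, and a device that concentrates particles may concentrate those too. Correct settings can then appear wrong.

Here the thread marks highly viscous semen. Its gel probably gathers along the inner wall and forces the beads outward, while sperm focus normally. Retuning the pump or rejecting the chip would abandon a workable method.

I would keep the flow rate and recirculate the outer output, discarding the inner one each time. In such semen, the first one or two passes mainly condition the fluid, and later ones purify. I would start with four, checking that the final 3 mL or so exceeds the dead volume. After each, I would count beads and sperm and look for the beads' return to the inner wall, stopping at the required purity. If they never returned, I would dilute further or prewash.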